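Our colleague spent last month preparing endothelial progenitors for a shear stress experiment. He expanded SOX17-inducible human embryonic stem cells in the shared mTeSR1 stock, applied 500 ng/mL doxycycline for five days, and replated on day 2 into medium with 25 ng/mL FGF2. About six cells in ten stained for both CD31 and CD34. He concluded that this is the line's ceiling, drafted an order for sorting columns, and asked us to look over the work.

His induction is sound, but calling this a ceiling is premature because he never varied the medium used before day 0. Cells adapted to albumin-free E8 can approach 90% purity where mTeSR1-grown cells stall, and extra FGF2 is unlikely to make up the difference. Before ordering columns, he should passage the line about three times in E8, then convert it alongside his usual culture with identical doses and harvest days. Support for the switch is limited to one embryonic line, so his own CD31/CD34 comparison should settle which medium he keeps.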